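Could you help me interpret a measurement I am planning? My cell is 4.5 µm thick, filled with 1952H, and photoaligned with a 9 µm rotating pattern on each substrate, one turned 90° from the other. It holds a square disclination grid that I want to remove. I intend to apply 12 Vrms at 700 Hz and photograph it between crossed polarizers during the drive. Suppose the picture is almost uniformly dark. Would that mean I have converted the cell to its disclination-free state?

No, it would show that the bulk director is standing upright. After that kind of drive, the grid can partly come back at switch-off, probably because an energy barrier protects it and some of its structure survives. Don't count on your higher voltage to make erasure reliable. Here is what I would do.

First, check the temperature. Your mixture's crossover is 1.74 kHz at 20 °C, and you need to bracket it with room for drift and heating.

Next, sweep from 5 kHz down to 1 kHz at a constant 8 Vrms, hold there, and switch off. Allow tens of seconds for switching. This sequence leaves fewer defects than going straight to low frequency.

Then let the cell relax and photograph it at zero field, with and without polarizers, as disclinations can be faint between crossed ones. Expect a stable texture with perhaps a few defects. Its dark, winding bands are not disclinations.

If grid patches remain, confirm that you crossed the crossover, then try a slower sweep or higher voltage. Base your claim on the field-off pictures.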